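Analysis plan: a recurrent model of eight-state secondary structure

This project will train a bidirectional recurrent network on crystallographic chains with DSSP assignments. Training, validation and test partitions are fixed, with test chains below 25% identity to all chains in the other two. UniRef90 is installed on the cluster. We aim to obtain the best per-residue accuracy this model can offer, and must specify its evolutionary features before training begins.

The primary input will combine the first two PSI-BLAST profiles. Each full sequence will be searched with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, allowing thousands of hits and writing matrices through `-out_ascii_pssm`. Both 20-column blocks of raw log-odds will be appended to the one-hot encoding.

We will treat the conventional third-round profile as a baseline. Additional rounds find more distant homologs, but those proteins can differ in local structure and probably dilute information about the query. We anticipate a penalty of one to two percentage points for round 3 alone, growing with further iteration. We will also omit the sigmoid, which compresses differences among strong scores, although any gain from this should be small.

Because evidence across laboratories is mixed and the benefit may depend on architecture, we will verify both choices on validation chains. The combined input will be compared with rounds 1, 2 and 3 individually, using a separate three-round search for the baseline, and with its sigmoid version. We will use several seeds and bootstrap over chains, then score the selected model once on the test partition.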